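A dish of pancreatic progenitors can stain for both standard identity markers and still yield hardly any insulin-making cells. The marked cells may also express intestinal genes, possibly because their patterning has shifted. Protocols are therefore judged by the endocrine cells they finally deliver.

In general, a marker that certifies only some requirements will count failures of the others as successes.

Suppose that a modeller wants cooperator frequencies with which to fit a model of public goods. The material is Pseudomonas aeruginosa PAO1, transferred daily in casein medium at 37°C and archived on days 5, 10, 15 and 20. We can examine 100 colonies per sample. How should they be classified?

Here too, the handiest marker covers part of the requirement and will flatter the total. A skim milk halo corresponds to the identity stain, and self-sufficient growth on casein to endocrine yield. Halos mainly report the protease LasB, whereas growth also needs a secreted aminopeptidase. Mutants in rpoS keep the halo but rely on others for the second enzyme. They can reach 25% of late populations, so the model would underestimate the spread of cheating.

Because clearing does not establish cooperation, screen every colony on milk, on adenosine for LasR function, and on ammonium-free M9 agar containing 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate (NAG). Read NAG growth against wild-type and rpoS controls after 24 hours at 37°C. Provisionally count halo-positive, NAG-negative colonies as cheaters. Then test representatives of every class, including cooperators, on casein. Cheaters grow poorly alone but gain on a cooperator from a 1:99 start.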